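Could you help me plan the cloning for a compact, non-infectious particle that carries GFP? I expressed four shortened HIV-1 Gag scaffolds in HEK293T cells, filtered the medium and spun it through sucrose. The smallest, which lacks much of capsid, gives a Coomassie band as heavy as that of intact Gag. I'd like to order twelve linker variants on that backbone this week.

Hold the order until you have seen that backbone make particles. Gag that cannot assemble properly can still leave cells and pellet in Coomassie-visible amounts, probably on shed membrane. All twelve variants could inherit that defect.

1. Transfect the four scaffolds, intact Gag and empty vector into your production cells, repeating on separate days.
2. Blot pellets and lysates with an antibody whose epitope every scaffold retains. Express each pellet/lysate ratio as a percentage of the intact Gag ratio. This measures release of pelletable Gag.
3. Fix the cells at harvest, around 48 hours, for thin-section electron microscopy. This step decides the backbone. Search the cell surface, cytoplasm and extracellular space, using intact Gag's dense shells of roughly 100 nm as your reference.
4. If a scaffold gives a heavy band but only broad membrane patches, image its pellet for particles the sections missed.

Build your linkers on the smallest scaffold that shows spherical buds and free particles. Once you have confirmed that the GFP fusions also form particles, pelleting is a reasonable way to rank their yields.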